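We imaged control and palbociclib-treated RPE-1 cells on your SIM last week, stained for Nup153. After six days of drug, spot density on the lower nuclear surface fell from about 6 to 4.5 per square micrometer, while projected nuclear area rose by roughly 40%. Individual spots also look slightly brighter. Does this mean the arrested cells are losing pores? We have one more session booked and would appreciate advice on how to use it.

Probably not. Density fell to 75% of control while area rose to 140%, which multiplies to 105%, so you have about the same number of spots spread over a larger nucleus. That fits reduced pore assembly during arrest, although projected area only approximates envelope area.

The brighter spots could reflect more Nup153 per pore, unresolved pairs, or staining variation. Check your existing data with intensity rescaling off. A shift of the whole distribution favors labeling or composition, whereas a shoulder near double intensity suggests pairs and therefore undercounting.

I'd use the session to get totals for individual nuclei. Bring control, day two and day six cells, ideally from three independent treatments, stained together at similar confluence. Co-stain a scaffold component such as Nup133 or ELYS, testing the antibody beforehand, since Nup153 can change independently of pore number. Confirm arrest with EdU on spare coverslips.

Collect whole-nucleus stacks at 125 nm steps with identical settings, aiming for 10 to 15 nuclei per sample and alternating conditions. Drop day two if time is short. Then multiply each nucleus's density by its measured surface area.

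Unchanged totals with both markers would support dilution, while a decline from day two to day six would suggest real loss. Compare against G1 controls where possible, picked by DAPI intensity, because cycling cells roughly double their pores before mitosis.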